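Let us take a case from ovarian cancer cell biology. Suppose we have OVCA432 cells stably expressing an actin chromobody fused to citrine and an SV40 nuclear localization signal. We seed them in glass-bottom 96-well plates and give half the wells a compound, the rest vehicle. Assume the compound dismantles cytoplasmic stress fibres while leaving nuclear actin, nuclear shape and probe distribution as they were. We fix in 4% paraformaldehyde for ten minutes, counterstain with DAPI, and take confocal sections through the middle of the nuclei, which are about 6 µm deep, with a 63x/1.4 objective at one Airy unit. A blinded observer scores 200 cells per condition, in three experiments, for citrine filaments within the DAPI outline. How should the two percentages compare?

Your observer is scoring citrine wherever the chromobody has gathered on actin, and the DAPI outline only establishes its position in two dimensions. The thing to consider is whether stress fibres above or below the nucleus could appear inside that outline. If they did, the compound would lower the score without touching nuclear actin.

The optics make that unlikely. A 1.4 objective at one Airy unit gives a section roughly 0.6 to 0.8 µm thick. At the middle of a 6 µm nucleus, fibres on its upper or lower surface are about 3 µm away, or several section thicknesses. They would need to be extremely bright to contribute much, and would then appear as haze rather than sharp filaments. The localization signal also concentrates the probe in the nucleus, so cytoplasmic fibres should be comparatively dim. If there were no nuclear filaments at all, you would see diffuse nuclear citrine and score almost no cells in either condition. This would be a much greater concern with widefield images, projections or nuclei only a couple of micrometres deep.

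A related possibility is actin running beside the nuclear rim or within a deep fold of the envelope, which can reach the middle plane. To shift the percentage noticeably, such structures would have to be common, well labelled and removed by the compound. They would usually show themselves by following the edge or a DAPI-poor channel, and with nuclear shape and probe distribution unchanged, I would expect them to account for only an occasional cell.

You should therefore find about the same percentage of filament-positive nuclei with compound and vehicle. Differences of a few percentage points would be ordinary sampling variation, but the loss of stress fibres should produce no appreciable systematic drop.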